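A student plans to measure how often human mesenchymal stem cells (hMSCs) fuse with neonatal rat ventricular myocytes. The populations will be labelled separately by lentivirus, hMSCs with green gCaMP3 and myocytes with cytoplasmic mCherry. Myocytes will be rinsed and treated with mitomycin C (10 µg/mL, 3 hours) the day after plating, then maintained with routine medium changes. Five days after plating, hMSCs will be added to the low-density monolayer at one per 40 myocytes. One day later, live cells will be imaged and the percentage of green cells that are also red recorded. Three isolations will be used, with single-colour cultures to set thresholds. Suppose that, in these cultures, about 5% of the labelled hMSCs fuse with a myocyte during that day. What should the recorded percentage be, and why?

Let's start with 100 green hMSCs. Five fuse, and soluble mCherry spreads through each shared cytoplasm well within a day, so we get five green cells that are also red. What could shift that count?

We might worry that hMSCs swallow red debris from myocytes killed by mitomycin. To double our figure, another five in every hundred would have to eat enough to pass as red cells. But treatment ended four days before they arrived, medium changes have removed much of the debris, and they have only a day to feed. Engulfed mCherry also appears as lysosomal spots, whereas fusion fills the cell, so we should find little confusion on imaging.

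Could leftover mCherry virus infect the hMSCs? After rinsing and days at 37 °C with medium changes, little infectious virus remains, and one day allows little expression.

We also miss fusions with unlabelled myocytes. If, for illustration, 90% are red, we record 4.5%, so reasonably efficient transduction leaves only a small shortfall.

We should therefore record about 5%, perhaps slightly less. Scoring diffuse red signal within the green cell's outline gives us a fair measure of fusion, and one day leaves little time for division to distort the denominator.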